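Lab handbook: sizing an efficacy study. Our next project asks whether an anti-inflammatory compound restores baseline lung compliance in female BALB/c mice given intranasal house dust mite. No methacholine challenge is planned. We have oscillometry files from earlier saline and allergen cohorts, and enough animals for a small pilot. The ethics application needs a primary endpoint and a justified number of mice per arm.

Base the application on compliance from a full-range pressure–volume loop that starts from degassed lungs. Expect allergen to lower it by about 35%, against about 3% for oscillometry and 6% for partial loops. An endpoint taken from the old files would leave the compound almost nothing to reverse.

1. Schedule a saline versus allergen pilot one to three days after the final dose. By day ten, about half the deficit is gone.
2. Collect any oscillometry and partial loops first, because degassing is terminal.
3. Under deep anesthesia, ventilate with pure oxygen for about five minutes, then occlude the airway for about five. The oxygen is absorbed, giving all lungs a common starting volume.
4. Ramp slowly to 40 cmH₂O. Because the lung began empty, the delivered volume is total lung capacity (TLC).
5. Deflate to −10 cmH₂O to obtain residual volume (RV), the air left behind. Vital capacity is TLC − RV.
6. Calculate C = ΔV/ΔP on the linear deflation segment, around 3–7 cmH₂O. Keep this window fixed so that animals are comparable, and check it and the degassing times against the instrument settings. Also record deflation volume at 10 cmH₂O as a percentage of TLC.
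7. Check for leaks and incomplete degassing, since both distort volumes. Exposed mice should have roughly 25% lower TLC, with C falling as lavage eosinophils rise.
8. Calculate n ≈ 16[SD/(fΔ)]² per arm for 80% power. SD and Δ are the pilot's standard deviation and deficit, and f is the fraction you expect to reverse. Detecting half reversal takes four times as many mice as detecting the whole deficit.

These expected sizes rest on one laboratory's mice without drug treatment, so justify the numbers with our pilot. Describe any benefit as improved full-range compliance. It could reflect clearance of airspace fluid and does not establish reduced remodeling or hyperresponsiveness.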